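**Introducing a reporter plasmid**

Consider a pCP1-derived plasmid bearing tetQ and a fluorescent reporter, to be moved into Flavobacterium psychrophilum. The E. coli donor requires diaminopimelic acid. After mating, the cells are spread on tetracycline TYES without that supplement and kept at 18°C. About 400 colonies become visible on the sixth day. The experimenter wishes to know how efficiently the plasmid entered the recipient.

This plate cannot answer the question. Tetracycline selection in this species can be so leaky that a plasmid-free donor also yields hundreds of colonies within 6–7 days. Withholding diaminopimelic acid removes only the donor, whereas the background consists of recipients.

The most useful remedy is a different marker. Substitute aac(6′)-aph(2″) for the tetQ coding sequence, retain the existing expression signals, and select on 10 µg/mL gentamicin. True transconjugants typically appear in 3–4 days, with no growth expected from a plasmid-free mating.

Always include that second mating, using equal cell numbers, one batch of plates and the same incubation. Examine both daily and pick while the control remains clear. Restreak candidates next to the parent and verify them by plasmid extraction, since residual donor DNA can mislead direct PCR. Efficiency is then (colonies × fraction confirmed) / (fraction plated × total viable recipients).

Support for gentamicin is limited to one strain and medium, and concerns cleaner selection only. Tetracycline remains acceptable wherever the control is blank and the colonies contain plasmid.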